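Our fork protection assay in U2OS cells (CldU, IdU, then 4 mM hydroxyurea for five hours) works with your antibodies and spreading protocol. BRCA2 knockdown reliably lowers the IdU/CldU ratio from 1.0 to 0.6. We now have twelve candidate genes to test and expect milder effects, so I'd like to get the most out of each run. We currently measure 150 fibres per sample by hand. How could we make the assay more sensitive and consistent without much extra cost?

I'd put your effort into more biological repeats, since variation between runs usually limits sensitivity more than fibre number. Score 100 to 150 fibres per sample across three independent transfections, and use more repeats to confirm hits.

Split the candidates into batches of four to six, each with non-targeting and BRCA2 siRNA controls. Compare each median ratio with its same-day control, treating experiments as your replicates and correcting for twelve comparisons. Include a partial BRCA2 knockdown once to see whether you can resolve a ratio around 0.85.

Make HU fresh, fix the seeding density and time after transfection, and stagger dishes so pulses are exact. Wash three times with warm medium before HU, because residual IdU lets slowly moving forks extend their tracts and hide degradation. If your pulses are 30 minutes or longer, try 20, so the same loss shifts the ratio further.

Score blind across at least ten fields on two slides, with fixed inclusion rules. Tally CldU-only tracts too, since completely degraded IdU tracts drop out of the ratio. A Fiji macro that logs your traced lengths saves considerable time.

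For borderline candidates, try eight hours of HU, provided the negative control stays near 1. Tracts can also look full length if only one nascent strand is degraded, so before dropping a strong candidate, try digesting permeabilised knockdown and control cells with S1 nuclease before spreading to remove the surviving strand. Confirm hits with a second siRNA, a no-HU sample and 50 µM mirin to test MRE11 dependence.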